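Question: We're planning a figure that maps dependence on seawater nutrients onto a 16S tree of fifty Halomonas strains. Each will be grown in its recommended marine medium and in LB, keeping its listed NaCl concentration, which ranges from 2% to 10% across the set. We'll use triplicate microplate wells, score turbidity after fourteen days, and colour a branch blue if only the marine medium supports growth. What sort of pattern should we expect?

Best answer: Your colouring rule assumes that a concentration sufficient in one recipe is sufficient in another. When the need for an ingredient varies with its surroundings, a failure can be blamed on whatever was removed, even though adjusting something still present would cure it.

Here you would blame seawater nutrients, while the adjustable ingredient is NaCl. Halomonas often requires more of it in LB, an observation that still lacks an explanation. Depending on your mix of strains, expect something like a fifth of the branches to be blue, mostly those listed at 2–5%. Don't count on tidy clades, since 16S relatedness is a poor guide to performance. Much of the blue would probably mark strains that need no seawater nutrients added at all.

A negative at matched salt can't establish nutrient dependence, and raising NaCl to 8% should remove around three quarters of those low-salt negatives. Test every strain in 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, and use a 20 g version as the fallback. Include the high-salt strains, because one that fails at 10% may grow at 8%. Blank each formulation separately, and verify rescues by transferring them into the same medium again.

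You will probably have only a few strains left that fail at matched, 2% and 8% NaCl. Label those "no growth in LB at the salt levels tested", and reserve blue for cases where adding a seawater component restores growth.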